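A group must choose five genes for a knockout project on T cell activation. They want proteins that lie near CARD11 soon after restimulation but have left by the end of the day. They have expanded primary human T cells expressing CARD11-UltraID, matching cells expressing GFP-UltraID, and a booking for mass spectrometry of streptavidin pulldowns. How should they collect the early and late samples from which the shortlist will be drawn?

A neighbor is detected only when its accumulated biotin label rises above background, and in expanded primary T cells that label can accumulate slowly. Ignoring turnover, we can write

signal ≈ background + r × t,

where t is labeling time and r depends on proximity, ligase level and available biotin. The cells' own carboxylases may compete for biotin, although this is unproven.

At the standard 50 µM for 10 minutes, r × t can be negligible. The early-to-late ratio then compares two backgrounds and selects the wrong genes.

More ligase risks overexpression artifacts, and lowering background by withdrawing biotin can stress the cells. That leaves dose and time. Keep ordinary medium and raise biotin tenfold, to 500 µM. Sixteen hours, the default, multiplies t by about 100 but merges early and late neighbors. Two hours still multiplies it by twelve.

Therefore, label separate cultures at 0–2 and 8–10 hours, washing before lysis. These values are provisional, so first verify signal above unsupplemented cells. Shortlist proteins reproducibly enriched over GFP-UltraID only early, after checking total lysates for abundance changes.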